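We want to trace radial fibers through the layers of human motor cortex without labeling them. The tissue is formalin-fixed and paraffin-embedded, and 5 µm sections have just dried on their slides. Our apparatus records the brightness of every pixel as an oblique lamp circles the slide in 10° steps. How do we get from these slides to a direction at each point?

A fiber scatters light mainly perpendicular to itself. Orientation θ therefore produces peaks at φ₁ = θ − 90° and φ₂ = θ + 90°, giving θ = (φ₁ + φ₂)/2, modulo 180°.

Those peaks must exceed noise, and their height depends on refractive index contrast, which paraffin probably increases. After customary xylene dewaxing, white matter peaks survive, but cortical peaks vanish into noise. Staining only partly restores them.

It follows that we should scan with the wax in place, setting exposure on that section. Evidence for this advantage is thin, so check it against a dewaxed neighbor.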